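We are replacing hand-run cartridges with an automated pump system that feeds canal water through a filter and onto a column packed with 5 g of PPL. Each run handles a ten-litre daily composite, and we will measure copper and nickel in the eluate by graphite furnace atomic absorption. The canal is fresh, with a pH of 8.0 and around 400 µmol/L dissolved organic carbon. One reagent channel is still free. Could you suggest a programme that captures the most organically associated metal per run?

Use the free channel to dose trace-metal-grade HCl after the filter, so that the water reaches the column at pH 2. Feeding it unaltered looks gentler on the complexes, but most ligands are charged at pH 8, and a large column lets them through just as a small cartridge does. Once they are protonated, about four times as much organic matter is held. Even with roughly half as much metal per unit carbon, you should collect about twice the copper and nickel.

Set up the run as follows.

1. Filter the composite into a clean reservoir, and draw off samples for organic carbon and total dissolved metals.
2. Dose and mix the acid. Measure the pH of a withdrawn portion, because the dose needed varies with alkalinity.
3. Prime the column with methanol and then 0.01 M HCl.
4. Pump the sample slowly. Ten litres bring 4 mmol carbon against a capacity of about 5 mmol, so reduce the volume if carbon exceeds 500 µmol/L.
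5. Send through two column volumes of 0.01 M HCl, followed by nitrogen until the bed is dry.
6. Elute with at least 25 mL methanol into a tared vessel, and convert the mass to volume.
7. Evaporate a known share to dryness, dissolve it in 1 M nitric acid and sonicate for 10–15 minutes. Run it on the furnace against matrix-matched standards.

The size of the gain is uncertain for your canal. During commissioning, split a composite and run replicates with dosing on and off, along with blanks through all the tubing. Compare corrected yields and metal/carbon ratios, and divide extracted metal by dissolved metal loaded to obtain recovery. Copper recovery of only about a tenth would be unsurprising.

Log the output as metal extractable by PPL at pH 2, and add undosed runs if intact complexes matter. Reconsider the dosing if the rig moves to an estuary, since from a salinity of about 17 upward, natural pH yields as much copper and nickel or more.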